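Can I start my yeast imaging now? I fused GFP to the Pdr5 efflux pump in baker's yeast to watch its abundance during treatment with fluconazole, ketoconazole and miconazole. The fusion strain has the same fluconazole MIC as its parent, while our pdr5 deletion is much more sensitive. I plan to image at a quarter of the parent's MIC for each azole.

Run one more set of plates first. You have cleared the fusion for fluconazole only. A tag can spare resistance to one compound while reducing it severalfold for a close relative. I can't say whether yours does, but a fourfold drop would put your planned dose right at the MIC.

Grow the parent, fusion and deletion in parallel with each azole, in doubling concentrations from the deletion's MIC to twice the parent's. For every drug, report parent MIC divided by fusion MIC as the cost, and fusion MIC divided by deletion MIC as the remaining protection. Repeat anything that differs by just one well.

Don't discard the strain over a moderate cost. It can report expression as long as it comfortably outperforms the deletion on all three azoles. Rebuild it if that margin nearly vanishes, or if you want native pump activity.

Then pilot several doses below the fusion's own MICs, following growth and protein level to find each drug's window. Use the fusion as the control for any mutants you derive from it.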